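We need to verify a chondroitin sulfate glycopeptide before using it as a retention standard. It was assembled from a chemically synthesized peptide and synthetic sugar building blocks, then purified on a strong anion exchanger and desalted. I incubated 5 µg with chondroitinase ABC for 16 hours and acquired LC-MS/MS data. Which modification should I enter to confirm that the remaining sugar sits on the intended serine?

Enter the usual unsaturated hexasaccharide, 993.2809 Da on serine, adding 79.9568 Da for each sulfate your design places within it. Longer stubs become a concern when an anion exchanger is loaded with culture medium, because DNA and RNA from the cells elute with the chains and hold back the lyase. Your material came from chemical synthesis, so the column had no nucleic acids to concentrate. Neither nuclease treatment nor an expanded search is called for. Match the precursor mass, then confirm the position from peptide fragments that retain sugar.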